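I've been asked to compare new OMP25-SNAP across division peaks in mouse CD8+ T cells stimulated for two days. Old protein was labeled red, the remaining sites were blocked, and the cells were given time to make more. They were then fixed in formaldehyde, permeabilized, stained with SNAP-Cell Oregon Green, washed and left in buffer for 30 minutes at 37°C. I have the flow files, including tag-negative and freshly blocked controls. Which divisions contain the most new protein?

That half hour at 37°C deserves a thought. In living activated T cells, mitophagy keeps carrying labeled OMP25 to lysosomes during a dye washout. The protein is degraded there, and acid can quench Oregon Green, so cells with fast turnover seem to have made less. With live cells I would wash cold and read at once.

These cells, though, were fixed before they met the green dye. They have no autophagic traffic and cannot keep their lysosomes acidic. The warm soak simply let unbound dye escape, so the standard washout was appropriate and I can use the files as they are.

I'll gate single cells, separate the division peaks and subtract the matching tag-negative median from each peak's green median. I'll also confirm that the samples sit clearly above the freshly blocked control, since an incomplete block would let old protein count as new. Then I'll rank the divisions by corrected signal and report it as new OMP25-SNAP present at the moment of fixation.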